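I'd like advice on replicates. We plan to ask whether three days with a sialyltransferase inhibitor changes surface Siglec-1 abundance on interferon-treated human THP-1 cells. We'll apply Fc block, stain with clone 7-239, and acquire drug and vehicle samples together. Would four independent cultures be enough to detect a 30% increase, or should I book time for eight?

The usual concern with monocytic cells is antibody sticking to Fc receptors, which your blocking step addresses. What catches my attention is that the treatment alters molecules that your target binds, and you have only one probe. A partner can conceal a probe's site, biasing every replicate in the same direction. Surface biotinylation underreports mouse TMC1, for example, probably because the lysines it needs are inaccessible, and repetition cannot correct that.

Siglec-1 binds its own cell's sialic acids, which your drug will deplete. Vehicle cells may therefore read too low, and eight cultures could simply make a false induction more convincing.

In an overexpressing mouse line, neuraminidase raises 7-239 staining through unmasking, despite that clone's nanomolar binding. Clone 7D2, also a ligand blocker, changes little. Your cells are untested, so run a pilot before booking. Give both groups buffer or 0.4 U/ml neuraminidase for one hour at 37 °C, check for reduced MAL-II staining, and apply each clone separately. Masking should show as a 7-239 gain that is largest in vehicle cells. If 7D2 stays nearly level through digestion, make it your abundance readout and calculate replicates from its variation between cultures.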